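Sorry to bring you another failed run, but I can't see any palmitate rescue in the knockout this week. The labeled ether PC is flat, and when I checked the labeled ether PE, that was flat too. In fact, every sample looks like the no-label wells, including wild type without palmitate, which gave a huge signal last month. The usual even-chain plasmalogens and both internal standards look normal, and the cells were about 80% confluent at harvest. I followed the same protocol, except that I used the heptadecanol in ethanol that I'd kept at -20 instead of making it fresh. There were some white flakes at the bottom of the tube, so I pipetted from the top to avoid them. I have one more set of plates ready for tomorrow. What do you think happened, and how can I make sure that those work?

Those flakes were almost certainly your heptadecanol. It crystallizes from cold ethanol, so the liquid on top contained very little label. That fits the blank wild type and normal endogenous lipids, and means this run says nothing about rescue.

For tomorrow:

1. Make fresh stock in glass at last month's concentration. For reference, 10 mM is 2.56 mg/mL.
2. Warm it, tightly capped, to 37 °C and vortex or sonicate until completely clear. Keep it warm while dosing.
3. Add it to prewarmed medium containing your usual serum or BSA, mixing immediately. Match ethanol across wells, ideally at 0.5% or less.
4. Check the medium under the microscope before it goes on the cells, and remake it if you see crystals.
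5. Save some dosing medium, and extract labeled wild type and a no-label well first, holding the other pellets at -80 °C.

If you have no powder left, warm the entire old tube until every flake dissolves. It will be somewhat stronger than intended because you removed mostly solvent, so use one batch of labeling medium for all labeled conditions.

Should wild type still be blank, check the saved medium for heptadecanol by GC-MS and reinject one of last month's positive extracts, if available. That will separate a dosing problem from a detection problem, but I expect fresh stock to fix it.

Once labeling is back, judge rescue by the rise in the knockout's own labeled ether PE, since ether PC can stay flat under palmitate even when PE recovers.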